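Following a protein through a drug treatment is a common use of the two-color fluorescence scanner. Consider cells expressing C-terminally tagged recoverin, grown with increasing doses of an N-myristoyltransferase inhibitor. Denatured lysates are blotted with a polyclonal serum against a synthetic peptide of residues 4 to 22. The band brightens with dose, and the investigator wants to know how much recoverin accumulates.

The band can brighten without any accumulation. A serum against an unmodified N-terminal peptide may scarcely recognize myristoylated protein, even when its immunogen omits Gly2, so blocking the modification can simply make recoverin visible. Measure total recoverin through the tag in the second channel, normalized to loading. Then divide serum signal by tag signal at each dose, within the linear range. A rising ratio points to improved recognition. Because this behavior is thinly documented, verify it for each serum using equal amounts of independently confirmed modified and unmodified protein.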